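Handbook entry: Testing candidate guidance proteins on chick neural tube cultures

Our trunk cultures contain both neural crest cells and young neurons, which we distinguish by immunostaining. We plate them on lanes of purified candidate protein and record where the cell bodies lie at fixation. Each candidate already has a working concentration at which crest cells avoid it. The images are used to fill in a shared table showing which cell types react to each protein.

1. Coat at the working concentration and at least fivefold above it in the same run. Crest avoidance shows that the protein is active, but trapping another cell type may take considerably more.
2. Pair each dose with a tag-only control of matching molarity and clustering antibody, because heavy coatings might bias position by themselves.
3. Calculate D_on/(D_on + D_off) for each cell type, where D is somata per unit area. Separate scores prevent opposite reactions from cancelling.
4. Use the dose that exposes both reactions, if there are two, while controls remain near 0.5. That value indicates no preference.
5. Before entering a negative, compare a downstream signal on and off the lanes. Cells can detect a cue without stopping, and a difference warrants more protein.
6. Follow any accumulation with live imaging, since adhesion and attraction can resemble arrest.
7. Record the doses beside every entry. The fivefold margin is borrowed from limited mouse evidence, so only titration can establish what chick cells need.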